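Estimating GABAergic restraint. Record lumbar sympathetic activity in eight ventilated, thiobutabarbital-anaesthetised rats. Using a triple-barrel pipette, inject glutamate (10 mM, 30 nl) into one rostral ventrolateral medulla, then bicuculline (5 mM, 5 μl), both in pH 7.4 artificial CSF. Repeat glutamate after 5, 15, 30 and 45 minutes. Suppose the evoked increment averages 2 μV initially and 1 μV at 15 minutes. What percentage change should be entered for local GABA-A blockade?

The bicuculline volume, 5 μl, is about 170 times the glutamate volume and far above the usual 30–100 nl for this site. It would fill a sphere roughly 2 mm across even before spreading through the extracellular space, whereas the target is roughly 1 mm across. Such an injection would distort the tissue at the pipette tip and carry 25 nmol of drug into neighbouring regions, probably including the caudal ventrolateral medulla and the cerebrospinal fluid.

The fall from 2 μV to 1 μV is arithmetically a 50% decrease, but it should not be entered as an effect of local GABA-A blockade. Injured or displaced neurons could respond less to glutamate, and widespread disinhibition could raise baseline activity enough to leave little room for a further increment. Recovery by 45 minutes would not establish a local action either.

Check whether 5 μl is a transcription error for 50 nl. If it was really delivered, repeat with about 50 nl, include a volume-matched vehicle control, and report baseline activity alongside each evoked increment.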